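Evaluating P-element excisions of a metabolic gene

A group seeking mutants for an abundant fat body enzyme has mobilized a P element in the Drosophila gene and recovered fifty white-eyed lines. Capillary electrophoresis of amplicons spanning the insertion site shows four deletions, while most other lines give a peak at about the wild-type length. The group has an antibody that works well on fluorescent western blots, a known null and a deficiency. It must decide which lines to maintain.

Blot all fifty lines before deciding. A capillary instrument sizes fragments precisely, but it cannot see beyond the primers. A line may lose the element completely and retain every exon, yet lack detectable enzyme because of a lesion elsewhere in the locus. The evidence comes from one Minos allele, and the frequency with P elements is unknown, but the assay has the same blind spot.

Confirm that the enzyme band disappears in the null. Run homozygous extracts with wild-type and null samples on each blot, staying within the linear range. Define S as band intensity minus local background, normalized to total protein, and calculate (S_line − S_null)/(S_control − S_null). Keep every line reproducibly below the wild-type spread, regardless of its peak. Keep the deletions too, since inactive protein can retain the epitope.

Test candidates for failure to complement the deficiency and for cDNA rescue. Then sequence the entire locus, including introns, against the parental chromosome and a precise excision. Accept a line as that precise excision control only after showing that its protein and phenotype are normal.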